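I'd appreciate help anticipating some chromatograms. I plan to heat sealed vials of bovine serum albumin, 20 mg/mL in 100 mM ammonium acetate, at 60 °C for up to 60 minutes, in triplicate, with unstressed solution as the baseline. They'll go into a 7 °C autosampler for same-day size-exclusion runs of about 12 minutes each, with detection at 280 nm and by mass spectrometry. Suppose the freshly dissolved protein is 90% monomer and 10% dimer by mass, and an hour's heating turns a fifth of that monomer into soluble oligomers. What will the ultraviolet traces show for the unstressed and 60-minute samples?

I'll start with the mass balance. A fifth of the original 90% monomer is 18% of the total protein, leaving 72% monomer and, if its amount stays unchanged, 10% dimer. Absorbance at 280 nm per unit mass is nearly the same for each form, so peak areas should follow those fractions.

I wonder whether the oligomers could fall apart while waiting at 7 °C or on dilution in the column. That would require weak, reversible association. At 60 °C, though, albumin partly unfolds and aggregates through hydrophobic contacts and disulfide exchange, and those products generally persist after cooling. Chilling mainly stops further growth, so same-day runs should represent the heated sample well.

Could the detector distort the proportions? Very large aggregates scatter light, but small soluble oligomers should add little to the true absorbance. The stock is also concentrated, with an absorbance of roughly 13 over a centimetre. However, a 2 µL injection spread over roughly 0.2 mL averages only about 0.13, so an ordinary small injection stays comfortably linear. The ultraviolet measurement is also independent of anything electrospray does to the complexes.

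So I expect the unstressed trace to show a main monomer peak with about 90% of the protein area, preceded by a dimer peak with about 10%. After 60 minutes, the monomer should elute at essentially the same time but fall to four fifths of its original area, or about 72% of the total. The new oligomers should contribute about 18% as a broad peak or shoulders ahead of the dimer, reaching the void volume if they are large enough. They may overlap the dimer, so I'd integrate the earlier-eluting material together, expecting it to rise from 10% to about 28% while the total area stays roughly constant.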